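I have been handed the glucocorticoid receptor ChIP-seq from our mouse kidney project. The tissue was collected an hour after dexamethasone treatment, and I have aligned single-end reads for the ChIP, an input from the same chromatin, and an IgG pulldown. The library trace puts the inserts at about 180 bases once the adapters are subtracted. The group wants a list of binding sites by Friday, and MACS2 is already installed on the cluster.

The natural first move is to pass the input to `-c` and assume that makes the list cleaner. But an input can also add weak peaks, sometimes multiplying the count severalfold. MACS2 tests coverage against the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. With a control, the local rates come from that control. Without one, they come from the surrounding 10 kb of ChIP. Wherever my input underestimates the ChIP background, noise could pass.

I will therefore call peaks three ways, starting here:

`macs2 callpeak -t chip.bam -f BAM -g mm --nomodel --extsize 180 -q 0.05 -n none`

The other runs get their own names and either `-c input.bam` or `-c igg.bam`. I am fixing the length because a short automatic estimate can inflate the count too.

After removing blacklisted regions, I will compare counts and overlaps, suspecting any control that multiplies the total. I will repeat at `-q 0.01`, where a steep drop would mean many borderline calls. For human data, I would also try genome sizes of 2.45 and 2.7 billion bases.

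Most of my time should go to inspecting shared peaks and each run's unique peaks separately, since strong shared sites can hide the noise. Do each group's summits rise above the flanking ChIP coverage? Is the receptor's motif more frequent than in matched random regions?

If a control mostly adds flat, motif-poor peaks, I will take the no-control list and discard sites with an obvious matching control pileup. If it mostly removes artifacts or adds convincing peaks, it stays. Before annotating, I will confirm that Fkbp5 and Per1 remain and report every run's count.

The evidence for this concern is narrow, so I should let the inspection decide. With broad marks or an amplified genome, I would still need a good input.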